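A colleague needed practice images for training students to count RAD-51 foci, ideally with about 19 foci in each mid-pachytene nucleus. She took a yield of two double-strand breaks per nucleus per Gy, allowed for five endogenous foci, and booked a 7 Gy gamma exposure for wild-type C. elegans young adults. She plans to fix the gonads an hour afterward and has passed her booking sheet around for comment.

Raise the dose to about 20 Gy. At one hour, these nuclei gain only about 0.7 foci per Gy, a third of what break yields predict, so 7 Gy would give roughly 10 in total. Use dose ≈ (target foci − 5) / 0.7, which applies from about 10 to 30 Gy. Avoid 60 Gy or more, which also shifts foci along chromosomes. Results differ between laboratories, so count foci at 0, 10, 20, 30 and 45 Gy and interpolate before making the teaching set.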